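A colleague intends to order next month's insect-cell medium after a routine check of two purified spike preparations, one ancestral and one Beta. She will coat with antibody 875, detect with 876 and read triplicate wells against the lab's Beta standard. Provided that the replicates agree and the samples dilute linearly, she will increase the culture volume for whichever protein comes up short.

This plan invites an unnecessary scale-up. Although each antibody recognizes both proteins well, the sandwich reports only about a quarter of the ancestral spike when Beta is the calibrator. Her quality checks will miss that, since a constant proportional error leaves replicates tight and dilutions linear.

She should take an intact, purified reference for each variant, made the way her samples were, and establish its concentration by A280. Each preparation should then be read against its matching reference. She should order extra medium only for a shortfall that remains afterward.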